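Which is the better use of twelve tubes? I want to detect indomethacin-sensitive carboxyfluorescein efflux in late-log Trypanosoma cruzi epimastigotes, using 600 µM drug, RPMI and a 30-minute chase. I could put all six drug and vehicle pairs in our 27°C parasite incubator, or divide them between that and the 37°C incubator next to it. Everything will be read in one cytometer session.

Best answer. Your first option spends everything on the condition in which the organism grows, which needn't be where an activity is easiest to see. An inhibitor's apparent effect is capped by how much the control does before you stop the clock. Extra replicates measure a narrow gap more precisely, but cannot widen it.

Here that gap is dye lost from vehicle cells, and six cool pairs could leave you confidently calling indomethacin a weak inhibitor.

Divide the tubes. Indomethacin shifts about three times as many epimastigotes into the retaining gate at 37°C as at 27°C, probably because warm controls clear dye sooner, although strains may vary. Split three cultures so that each supplies a pair at both temperatures. Load for 30 minutes and chase for 30 at the assigned temperature, with 600 µM drug in both steps. Check viability at 37°C, and gate each pair on its own vehicle tube, using the warm arm for detection and the cool arm for behaviour at insect temperature.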